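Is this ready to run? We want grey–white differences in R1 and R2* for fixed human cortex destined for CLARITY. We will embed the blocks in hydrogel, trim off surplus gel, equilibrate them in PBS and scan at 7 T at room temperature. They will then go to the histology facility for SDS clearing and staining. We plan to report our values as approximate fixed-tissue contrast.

Whenever processed material is measured, I ask whether the processing changed more than intended, since side effects get mistaken for the main one. In fly neurons, for example, lasting suppression of one release gene can lower its partners too, possibly by joint regulation, so its role may be overstated.

CLARITY has such a trap. Stripping out lipids also leaves the tissue swollen, at up to about three times its volume, so blaming all the lost contrast on lipids probably overstates their share.

But that requires the detergent step, and your scans come before it. Your blocks will still have their lipids, and won't have undergone the swelling that accompanies clearing. Hydrogel embedding alone changes the rates little. Go ahead in PBS, and report white minus grey for each rate as planned.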